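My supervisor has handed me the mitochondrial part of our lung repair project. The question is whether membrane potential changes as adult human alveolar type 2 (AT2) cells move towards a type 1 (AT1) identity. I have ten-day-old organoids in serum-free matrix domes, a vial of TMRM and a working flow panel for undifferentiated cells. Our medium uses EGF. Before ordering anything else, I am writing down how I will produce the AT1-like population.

I should put the LATS inhibitor straight into full expansion medium and withdraw nothing. AGER comes up even with CHIR99021 and growth factors present. The familiar stripped-down recipe can produce shrunken, sickly organoids that are damaged during dissociation, and I could mistake injured, depolarised cells for a differentiation effect.

I'll try TRULI at 10 µM for seven days, with fresh medium every two to three. That dose comes from other protocols, and the approach was developed with heregulin-1 instead of EGF, so I need a pilot scored by live AGER-positive singlets per dome.

At harvest, I mustn't trust my habitual three-minute digest. Warm TrypLE may need half an hour, with trituration and a microscope check at four-minute intervals. After a cold quench and spin, I'll rewarm the cells before adding TMRM.

The case for healthier cells is qualitative, so I want a clear uncoupler response, plus undigested domes stained for AGER and SFTPC to check my gate. I'll be comparing mostly transitional cells with their AT2 neighbours, and my conclusions must say so.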